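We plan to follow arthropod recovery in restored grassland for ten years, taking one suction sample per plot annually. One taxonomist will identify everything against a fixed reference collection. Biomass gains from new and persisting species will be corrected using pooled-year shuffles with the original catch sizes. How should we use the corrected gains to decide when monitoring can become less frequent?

Shifting identifications would be the usual worry, but your single taxonomist and reference collection cover that. Look instead at a stopping rule whose benchmark moves with the outcome. Such a rule can signal that nothing is happening during rapid change. If all species increase together, your later shuffled catches grow equally, the corrected gain stays near zero, and you would cut visits in mid-recovery.

Base the schedule on noise measured within a single visit. Split each catch's individuals at random into two nonempty halves, drawing the size of one from a Poisson distribution with mean half the catch. Partition each half against the other for your zero-year point. Compare those same halves across years, first with first and second with second, using several starting years and keeping lags with at least two year pairs. Plot each component against lag, and consider fewer visits only when comparisons starting in recent years stay close to their zero-year controls.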